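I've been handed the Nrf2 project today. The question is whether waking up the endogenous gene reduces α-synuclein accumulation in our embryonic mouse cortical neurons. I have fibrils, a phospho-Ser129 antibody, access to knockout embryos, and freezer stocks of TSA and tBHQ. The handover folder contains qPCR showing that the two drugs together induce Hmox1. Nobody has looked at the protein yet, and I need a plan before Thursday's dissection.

Could I trust a negative result with those stocks? I don't think so. Hmox1 tells me Nrf2 is active, but says little about what else tBHQ does. Around 10 µM it induces Jun independently of Nrf2 and starts killing neurons, and that stress might feed aggregation enough to erase any gain. The mechanism is a guess, and evidence for tBHQ's failure is thin, so I'll keep it as a comparison arm.

My first job is choosing the activator. I'll order CDDO-TFEA and run 5, 50 and 250 nM beside 1, 10 and 50 µM tBHQ for 8 hours. Repressed neurons can't report activation, so I need astrocytes for Srxn1 qPCR. Astrocyte-free neurons will give me Jun, plus survival at 24–48 hours. Then I'll line up doses with equal Srxn1 induction and take an effective one that neither raises Jun nor kills. I expect 250 nM CDDO-TFEA to win.

Only then will I treat seeded neurons with 1 µM TSA for 8 hours and activator for 24, including single-drug and knockout controls. If phospho-Ser129 stays put while Jun rises, I'll revisit the compound before blaming Nrf2.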